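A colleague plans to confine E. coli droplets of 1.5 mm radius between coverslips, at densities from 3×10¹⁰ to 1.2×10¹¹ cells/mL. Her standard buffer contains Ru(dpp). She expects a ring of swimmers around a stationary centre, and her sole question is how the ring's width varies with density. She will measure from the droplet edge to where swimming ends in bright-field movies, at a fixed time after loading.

Droplets like these cause trouble when dye brightness is translated into oxygen, because the anoxic centre darkens and so appears aerated. Her widths, however, come entirely from bright-field, and fluorescence never enters the result. She therefore needs neither a masked oxygen map nor a settled-cell dye control. The visible boundary is exactly what she wants, and using a fixed time is sensible because it can move. Initial widths should roughly halve over her fourfold rise in density. She should measure the rings directly, as planned.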